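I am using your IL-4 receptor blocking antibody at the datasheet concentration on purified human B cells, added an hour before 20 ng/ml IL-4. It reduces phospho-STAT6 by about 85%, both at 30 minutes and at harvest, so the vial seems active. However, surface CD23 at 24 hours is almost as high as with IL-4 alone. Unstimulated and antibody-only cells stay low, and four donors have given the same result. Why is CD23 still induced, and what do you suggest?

The likeliest explanation is that the remaining 15% of STAT6 signaling is enough to induce CD23. This is a very sensitive IL-4 response, and 20 ng/ml is usually well above saturation, so a small signal sustained for 24 hours can give nearly full expression. Your inhibition at harvest argues against the antibody running out, and the low antibody-only control argues against it stimulating the cells.

I suggest one titration experiment with two donors:

- Test IL-4 at 0, 0.02, 0.06, 0.2, 0.6, 2, 6 and 20 ng/ml, keeping the one-hour preincubation and leaving the antibody in.
- Run that series with an isotype control, the datasheet antibody concentration, and five times that concentration. Match the isotype to the higher dose.
- Measure phospho-STAT6 at 30 minutes and CD23 at 24 hours. Use median fluorescence on live B cells, since percent positive can hide partial inhibition.

The quickest check is to find the IL-4 dose that, without antibody, gives about 15% of your usual phospho-STAT6 signal. If it also induces nearly full CD23, residual signaling explains your result. The curves then tell you how to proceed:

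- If the antibody shifts the CD23 curve to the right, it is blocking as expected. Use an IL-4 dose giving 50 to 80% of maximal CD23, often around or below 1 ng/ml.
- If you need to keep 20 ng/ml, use the higher antibody concentration if it proves sufficient, or add an IL-4 neutralizing antibody.
- If CD23 does not shift even at low IL-4, try 1 µM tofacitinib as a control for pathway blockade. Loss of CD23 points to incomplete receptor blockade, while persistence despite absent phospho-STAT6 would justify testing a fresh IL-4 lot.

If you measure phospho-STAT6 by flow, also look at your existing histograms. A small shift of the whole population above unstimulated cells would fit this explanation well.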